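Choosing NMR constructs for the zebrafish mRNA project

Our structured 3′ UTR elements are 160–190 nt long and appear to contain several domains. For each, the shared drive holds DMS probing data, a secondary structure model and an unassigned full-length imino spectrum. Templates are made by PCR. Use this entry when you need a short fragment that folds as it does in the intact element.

1. Record the parent and all fragments in 20 mM MES, pH 6.0, 50 mM NaCl, at 298 K, because changing conditions moves peaks.
2. Delete from both ends in 10-nt increments down to the target region, counting transcription additions. Even DMS-guided models can misplace boundaries.
3. Flag new peaks and lost core peaks, since either suggests altered folding. Provisionally treat parent peaks retained by any shorter fragment as core.
4. Always continue below failed lengths, swapping primer partners for asymmetric cuts. Native folding can return once a mispairing remnant is gone.
5. Scan between neighbours that bracket a change, even if neither passes. Extend the shorter at one end, one nucleotide per construct, then try shortening its other end. The acceptable window may be just one nucleotide wide.
6. Confirm the shortest passing fragment by imino NOESY overlay and any available functional assay before assigning. A 1D match cannot establish tertiary structure.

This procedure rests on limited, magnesium-free evidence. If your element needs magnesium, repeat the comparison with it present.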